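Anything in fixed supply can be used up by the wrong customer. Today's reading gave me an example from guanidine synthesis. A reactive intermediate is meant to join a secondary amine, but the added base, tetramethylpiperidine, is also a secondary amine and captures some. Yield falls. A tertiary base, which can't form a stable adduct, works even in large excess.

So a bystander's cost depends on how it engages the scarce thing, as well as on its amount. Now for my own job.

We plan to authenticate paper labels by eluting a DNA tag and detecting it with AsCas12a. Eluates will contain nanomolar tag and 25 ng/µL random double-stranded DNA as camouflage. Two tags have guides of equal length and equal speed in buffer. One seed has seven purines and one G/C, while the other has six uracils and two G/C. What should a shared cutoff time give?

The loaded enzyme is my intermediate, the tag is the intended amine, and camouflage sites with a PAM and matching seed are the interfering base. My enzyme is only delayed, though, so I'd lose time where the chemist loses product. An early cutoff could reject genuine labels. And since the camouflage must stay, I have to change the guide.

The chemistry can't tell me which guide. What's known is that seeds with equally frequent decoys are slowed by severalfold different amounts, possibly because some linger longer. Purine-rich, low-GC seeds tend to fare best, and uracil-rich ones worst, so I expect the second tag to miss the cutoff first. I'll redesign it so that the eight spacer bases beside the PAM include at least five purines and little GC. Then I'll set the cutoff from triplicate, blank-subtracted curves with camouflage present.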